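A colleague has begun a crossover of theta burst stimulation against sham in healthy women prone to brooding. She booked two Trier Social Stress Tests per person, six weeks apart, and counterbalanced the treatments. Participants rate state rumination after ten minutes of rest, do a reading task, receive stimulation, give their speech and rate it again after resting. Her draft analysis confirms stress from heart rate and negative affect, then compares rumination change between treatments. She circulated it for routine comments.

Add a rumination rating immediately before the stress test, and check each visit against both that rating and the resting one. Scores can fall during reading and stimulation, so her present subtraction could miss a real rise.

She should expect reliable increases over rest to become rare at visit two, down from roughly 40%, with perhaps a third of participants ending reliably lower. That alone would show neither failure nor relief. Her stress check cannot decide the matter, since pulse, felt stress and negative affect can rise anyway.

For each baseline, she should divide individual changes by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, keeping this divisor across visits. Cutoffs of ±1.96 separate increased, unchanged and decreased cases. If both baselines give about 2.5% increases and no mean rise, visit two offers little for stimulation to prevent.

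She should also model treatment order, prespecify a first-visit comparison between groups now and recalculate its power. The supporting evidence comes from a single laboratory, so her own raw scores need plotting by visit.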